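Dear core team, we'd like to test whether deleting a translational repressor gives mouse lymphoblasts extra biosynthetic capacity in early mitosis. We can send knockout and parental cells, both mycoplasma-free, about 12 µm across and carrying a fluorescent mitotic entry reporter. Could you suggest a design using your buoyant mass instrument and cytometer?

Thanks for the details. Your question concerns one kind of material, whereas weighing collects all kinds. Whatever accumulates alongside the target is added to its apparent yield, much as other polysaccharides swell the "alginate" figure when a seaweed extract is precipitated with calcium and simply weighed.

In early mitosis, the accompanying material is whatever solute enters as the cell expands, possibly ions. Synthesis may read high in either line, and a knockout that merely swelled more could look more productive.

Mitotic swelling can lift the mass slope even in cells whose protein synthesis really increases, so we propose four groups: each line with vehicle or EIPA, which inhibits swelling. We'll start at 10 µM, two hours before mitosis, and check that volume gain is suppressed with G2 growth intact. Please allow extra cells for O-propargyl-puromycin labelling, because EIPA must leave translation unchanged in both lines. If it does, we'll compare genotypes on their inhibited rates in the first 15 minutes of mitosis, relative to the last 30 of G2.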